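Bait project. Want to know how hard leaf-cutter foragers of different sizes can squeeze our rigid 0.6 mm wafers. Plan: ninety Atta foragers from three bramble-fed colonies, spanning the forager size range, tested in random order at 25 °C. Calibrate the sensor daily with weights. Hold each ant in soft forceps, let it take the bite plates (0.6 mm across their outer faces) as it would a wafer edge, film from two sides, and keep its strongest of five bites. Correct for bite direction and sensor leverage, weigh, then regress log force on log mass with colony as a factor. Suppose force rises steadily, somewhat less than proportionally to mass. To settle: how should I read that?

A useful benchmark is that muscle force follows cross-sectional area, so geometrically similar ants would give a slope near two thirds. Over a tenfold mass range, that means roughly 4.6 times the force, against about eight times for a slope of 0.9. A somewhat less than proportional rise therefore does not suggest that large foragers are underperforming.

The main complication is gape. An ant ten times lighter is roughly half as long, so the same 0.6 mm plates take up about twice as much of her relative jaw span. Opening angle alters muscle length and mandible leverage, which could disadvantage small ants and steeper slopes could result. That would matter if you wanted maximum force at each ant's best angle. However, your wafers are rigid and also 0.6 mm thick, so they impose the same handicap. Correcting it away would remove part of what you want to measure.

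Ants of different sizes might also press at different angles or positions on the plates, but your two camera views and corrections address that. Daily calibration and random order keep drift from masquerading as a size effect. Fatigue should matter little when you keep the strongest of five bites, and every ant gets the same number of attempts. Restraint may provoke harder bites than foraging does, which suits a question about how hard they can squeeze, although it won't tell you how hard they choose to.

I'd go ahead as planned and read the result as showing that larger foragers can squeeze a 0.6 mm wafer harder, while delivering somewhat less force per unit body mass. I'm fairly confident in that for the sampled size range at 25 °C. The slope describes performance at your wafer's thickness, and the risk of it misleading you for that purpose looks low.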